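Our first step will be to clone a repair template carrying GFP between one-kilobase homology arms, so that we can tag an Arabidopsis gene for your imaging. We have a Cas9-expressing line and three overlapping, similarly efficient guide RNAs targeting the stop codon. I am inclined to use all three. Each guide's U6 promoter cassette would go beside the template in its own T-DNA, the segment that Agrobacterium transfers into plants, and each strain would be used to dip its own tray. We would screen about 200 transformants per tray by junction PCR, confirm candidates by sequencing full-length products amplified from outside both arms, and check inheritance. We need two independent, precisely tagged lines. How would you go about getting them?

Precise insertion is rare in Arabidopsis, so my first question is whether 600 transformants are enough. Rates vary with locus and Cas9 expression, but several tenths of a percent to around one percent is a reasonable planning range. At 0.5%, I expect three events, with about an 80% chance of at least two. At 1%, that rises to 98%. A poor locus could require more dipping, but the scale is sensible, and separate primary transformants are essentially independent events.

Would putting all three guides in one T-DNA improve those odds? Their targets overlap, and Cas9 covers more than twenty bases, so only one complex could occupy the site at a time. An indel made by one would also tend to damage the targets of the others. I therefore cannot count on three times as many repair opportunities. With similar efficiencies, three trays of 200 should yield about as much as 600 plants with any one guide, while spreading the risk of a disappointing construct.

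Could Cas9 destroy the template or recut the tagged allele? Recognition needs about 23 contiguous bases, including the adjacent motif. Inserting roughly 700 bases of GFP at the stop codon splits a target spanning that position, so the tag itself should protect both molecules.

Might false positives swamp the few real events? Every transformant carries donor DNA, and repair that is precise at only one end can give a convincing junction band. Yet even if these outnumbered true events five to one, there would be only twenty to forty candidates to examine. Primers outside both arms give about 2.8 kilobases from a tagged allele against 2.1 from the wild type, which is easy to resolve and sequence. Insertions confined to leaf tissue would then fail the inheritance check.

I would go ahead as you propose, with one guide per construct and one strain per tray. Two independent lines are reasonably likely, and I would trust those that pass your checks for imaging.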